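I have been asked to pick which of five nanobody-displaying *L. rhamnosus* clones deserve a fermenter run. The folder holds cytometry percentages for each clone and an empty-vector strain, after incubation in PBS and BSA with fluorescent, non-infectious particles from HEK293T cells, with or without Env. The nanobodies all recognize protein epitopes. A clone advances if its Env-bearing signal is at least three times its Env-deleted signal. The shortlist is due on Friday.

I should repeat the binding with 50 mM methyl-α-D-mannopyranoside in every tube before rejecting any clone. Env-deleted particles can stick to lactobacilli more than Env-bearing ones do, probably through producer-cell glycoproteins binding lectins that BSA leaves free. That inflates my denominator and could fail good clones. The sugar should shrink this background severalfold while sparing capture. Evidence for it is narrow, so I will run sugar-free tubes alongside. Then I will apply the cutoff with sugar present and rank clones by display minus empty-vector signal, using Env-bearing particles.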